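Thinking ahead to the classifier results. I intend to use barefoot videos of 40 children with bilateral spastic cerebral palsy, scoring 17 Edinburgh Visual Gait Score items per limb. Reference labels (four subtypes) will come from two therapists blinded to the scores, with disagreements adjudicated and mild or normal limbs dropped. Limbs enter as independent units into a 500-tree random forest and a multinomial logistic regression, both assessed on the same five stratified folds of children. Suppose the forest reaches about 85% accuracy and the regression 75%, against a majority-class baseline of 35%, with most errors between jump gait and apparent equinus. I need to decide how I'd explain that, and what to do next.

I'd explain it as good evidence that the Edinburgh items carry enough information to recover the therapists' subtypes in children the model has not seen, among limbs with a clear gait abnormality. Both models would be far above the 35% baseline, and the next step would be validation in a new cohort.

Could the resemblance between a child's two limbs be inflating that accuracy? It could if one limb were used for training and the other for testing, but my folds are made of children, so both limbs always stay together. The resemblance mainly costs some precision. With an effective sample of about 40 to 80, the 95% interval around 85% is roughly 8 to 11 points either way, which is small beside a 50-point lead over baseline.

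The forest's advantage would fit with subtypes being defined by combinations of ankle and knee findings, which trees capture readily. Shared folds make the comparison fair, although ten points amounts to eight limbs at most, so I'd describe the forest as better in this sample and report the paired difference with its interval.

The errors also make clinical sense. Jump gait and apparent equinus are neighbouring patterns, both with flexed hips and knees and often with the heel off the ground. They differ mainly in whether the ankle is truly plantarflexed, which is hard to judge on video.

I'll report the confusion matrix and sensitivity for each subtype, with intervals obtained by resampling children. I'll then review the confused limbs, looking at their stance ankle scores and whether the therapists also needed adjudication on them. After that, I'll freeze the forest and test it on new children, ideally scored by different raters at another centre.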